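A marker is known to be specific only in the places where somebody has looked. Take it elsewhere, and it may pick out things you never intended.

In zebrafish, the gene cxcr4b marks the forerunners of paired brain structures called habenulae. Stain too early, however, and you mostly see nearby pineal neurons, which also express it. You can score the structures as present in an embryo that never makes them.

In flies, geneticists make mutant cells fluoresce by removing a repressor gene. This works well in the developing wing, but central brain stem cells can silence the intact repressor, probably epigenetically, and glow without being mutant. The mechanisms differ, yet both signals have an uncounted source.

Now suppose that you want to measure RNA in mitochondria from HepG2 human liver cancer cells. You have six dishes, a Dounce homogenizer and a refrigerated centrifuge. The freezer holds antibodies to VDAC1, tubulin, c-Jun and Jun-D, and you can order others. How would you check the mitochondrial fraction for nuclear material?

You are about to let a protein testify to the presence of an organelle, and it will give false positives if it has another address. Those two transcription factors look convenient, but what would correspond to the pineal neurons, or the nonmutant cells? It would be any mitochondria that carry them. You would then blame nuclei for the band, and distrust perfectly good RNA.

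Analogy only raises that possibility, but in HepG2 it is established: c-Jun and Jun-D both reside in mitochondria, so even together they cannot prove nuclear contamination. Order an antibody to the structural protein histone H3. Load 20 µg from each fraction and check that nuclear H3 is strong. In the mitochondrial lane, you want enriched VDAC1, faint tubulin and next to no H3 on a long exposure. If H3 shows clearly, repeat the low-speed spin.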